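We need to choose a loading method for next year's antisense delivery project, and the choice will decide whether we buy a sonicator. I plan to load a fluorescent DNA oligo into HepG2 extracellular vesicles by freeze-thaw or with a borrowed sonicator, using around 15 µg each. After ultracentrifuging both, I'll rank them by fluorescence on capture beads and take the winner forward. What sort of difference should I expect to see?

Take the post-loading spin out of the comparison. With this much HepG2 material, one ultracentrifugation removes nearly all oligo signal on beads after either freeze-thaw or sonication. Expect your current plan to give two readings close to background, with any ranking too weak to justify a purchase or to reject either method.

Load equal amounts of vesicles and oligo by each method, and capture samples unspun beside an oligo-only control. That shows association, but your project depends on delivery, so let the cells decide. Add each complete loading mixture to replicate wells, and give control wells free oligo at the same final concentration. After 4 or 8 hours, wash, fix and measure fluorescence by flow cytometry. Subtract the free-oligo value from each method's value and compare those gains, which may be small.

If the eventual project requires purified vesicles, first compare spun and unspun portions to verify that your cleanup preserves the signal. Buy the sonicator only if its gain over free oligo reproducibly exceeds what freeze-thaw gives you.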